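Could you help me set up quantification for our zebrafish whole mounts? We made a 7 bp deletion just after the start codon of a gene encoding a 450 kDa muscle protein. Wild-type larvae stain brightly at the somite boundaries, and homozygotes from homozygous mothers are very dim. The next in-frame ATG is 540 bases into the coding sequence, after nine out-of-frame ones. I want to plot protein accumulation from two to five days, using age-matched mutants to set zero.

Set zero with a line that lacks the transcript, because your mutants may still make protein. A message with such an early frameshift can escape nonsense-mediated decay and be translated, probably from a later in-frame ATG. Neither the distance nor the nine intervening ATGs rules this out. Subtracting real signal would lower every point on your curve, possibly by up to about a tenth of the wild-type level. That figure rests on one large mammalian protein, with the mechanism inferred, so your gene could leak more or not at all. Here is how to find out.

1. Run qRT-PCR on mutant and wild-type larvae. Normal or elevated mRNA keeps translation plausible. Polysome association would add support without identifying the reading frame.
2. Map your epitopes and domains onto the predicted shorter product. Skipping 180 codons at 0.11 kDa each removes about 20 kDa, which you could easily miss on a blot of a 450 kDa protein.
3. Look at where the dim staining lies, and try other antibodies against retained regions. Agreement at the somite boundaries suggests real protein.
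4. Delete the whole gene in a separate line. Confirm that its transcript is absent, and check the locus for rearrangements.
5. Stain wild-type, frameshift and deletion larvae together at each age. This step decides the matter, since boundary staining that disappears only in the deletion indicates residual protein. Take additional overexposed images of the boundaries to reveal it.
6. From unsaturated images, calculate (M − N)/(W − N), using the mean intensities of the frameshift mutant (M), deletion (N) and wild type (W). This is the residual fraction. Plot W − N for your time course.

If the two edited lines are indistinguishable across clutches, your original blank is fine. Until you know, subtract only a control without primary antibody, and report what remains in the mutants as possible residual protein.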